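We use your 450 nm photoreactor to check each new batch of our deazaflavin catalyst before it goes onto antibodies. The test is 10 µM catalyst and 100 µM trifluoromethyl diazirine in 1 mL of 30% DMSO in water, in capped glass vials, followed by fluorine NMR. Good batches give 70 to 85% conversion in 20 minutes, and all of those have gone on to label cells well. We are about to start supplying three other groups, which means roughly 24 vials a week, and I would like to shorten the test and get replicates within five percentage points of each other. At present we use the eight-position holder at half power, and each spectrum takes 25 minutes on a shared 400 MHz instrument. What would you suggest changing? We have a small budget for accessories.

I would work on the readout first. Your 24 vials will take ten hours of NMR time a week but only one hour of irradiation, and at 100 µM, integration noise could account for much of your five-point allowance.

If you have an HPLC, follow diazirine loss with a five to eight minute C18 gradient, adding an internal standard after irradiation. This needs no change to the reaction conditions that you know predict good labelling. If you need to stay with NMR, try 500 µM diazirine, provided it dissolves. Five-minute spectra should then give about twice your present signal-to-noise. Add sodium trifluoroacetate afterwards as a standard, allow five times the longest T1 between scans, and expect to reset the pass range.

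For the irradiation, I would make these changes:

- Try PBS with only about 2% DMSO from the stocks. Illuminated deazaflavin oxidises DMSO to dimethyl sulfone and decomposes faster as a result, so buffer may shorten the test. The penalty at 30% is uncertain, so run a good batch in both solvents, checking that the diazirine stays dissolved.
- Try full power, sampling a good batch at 1, 2, 5, 10 and 15 minutes. Choose a time giving 50 to 60% conversion, where weak batches stand out better. Stay at half power if the catalyst bleaches or the vials warm by more than a few degrees.
- Run one master mix in all eight positions, and measure one sample three times. This separates uneven illumination from analytical scatter.
- Keep the vial type, fill volume and headspace identical, since both light path and oxygen affect the rate.
- Check each catalyst stock by absorbance, because small weighings can easily be several percent out.
- Load three test vials, three from a reference batch, a catalyst-free blank and a foil-wrapped dark control. Reporting against the reference corrects for lamp drift.

Spend the budget on matched vials, a positive-displacement pipette and a thermocouple, then extra cooling if needed. A larger holder would save little at this throughput.

Before switching, run both tests on three good batches and on a sample with half the catalyst, to confirm that the new limits catch poor activity. Freeze single-use reference aliquots in the dark, and send some to each group for their own troubleshooting.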